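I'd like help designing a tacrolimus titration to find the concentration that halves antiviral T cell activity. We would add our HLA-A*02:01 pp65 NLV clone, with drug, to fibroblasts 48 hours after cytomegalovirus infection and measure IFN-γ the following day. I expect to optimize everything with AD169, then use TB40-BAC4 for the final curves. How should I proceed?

First establish that there is a response to inhibit. Your clone can recognize AD169 yet produce nothing above background against TB40-BAC4 with that late addition, making a half-maximal concentration meaningless. Experience is mixed across labs, and engineered pp65-specific T cells do react to TB40 when present throughout infection.

Set up a drug-free plate with your own TB40-BAC4, including uninfected and peptide-pulsed controls. Holding virus dose constant, introduce the clone immediately or 48 hours after infection. Measure undiluted supernatants one and two days after each addition. Titrate tacrolimus only where TB40-BAC4 elicits clear release.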